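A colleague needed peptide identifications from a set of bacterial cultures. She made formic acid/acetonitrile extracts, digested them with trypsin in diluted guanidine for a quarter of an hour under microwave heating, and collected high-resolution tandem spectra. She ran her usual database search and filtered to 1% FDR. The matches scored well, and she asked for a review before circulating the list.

Spectra from this preparation come from proteins that trypsin has had little time to cut, so long peptides spanning several cleavage sites can outnumber finished ones. A usual search stops at two missed cleavages. Its matches may be sound, but they say nothing about sequences it never considered.

Before circulating anything, she should search again with five missed cleavages, a mass limit near 6,000 Da, and length and charge limits wide enough for her precursors. This often gives two to three times as many peptides at the same FDR, although protein counts may grow less.

The size of that gain is not established across laboratories, so she should justify the setting from her own files. She should plot M = z × (m/z − 1.0073) for everything fragmented, looking for a large population above 3,000 Da. She should then vary only the missed-cleavage limit from two to five, or further while counts rise, and adopt the lowest value near the plateau. The added matches should contain the extra sites and separate clearly from decoys. A big gain would also argue for more thorough digestion next time.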